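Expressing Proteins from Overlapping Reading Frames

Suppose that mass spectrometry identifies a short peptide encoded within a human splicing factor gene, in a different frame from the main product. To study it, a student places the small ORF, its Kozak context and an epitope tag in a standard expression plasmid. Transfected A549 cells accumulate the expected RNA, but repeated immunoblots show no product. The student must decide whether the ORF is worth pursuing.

The decision should wait until the native leader has been tested. A Kozak motif does not always suffice for start recognition, and an ORF removed from its surroundings may be passed over by scanning ribosomes. Restoring a few hundred upstream nucleotides can make the product detectable even when they introduce competing AUGs. Those AUGs remain inhibitory, but the surrounding sequence can outweigh them.

The central experiment uses three constructs. The first contains the minimal ORF. The second adds all native sequence back to the relevant transcript's 5′ end and is appropriate for studying regulation. The third is the second with its upstream AUGs mutated, and is a good candidate for production.

Protein and mRNA are then compared in cells, using the delivery method planned for later work. This choice is critical: a benefit that is obvious after DNA transfection may be modest after mRNA transfection and become a penalty in cell-free translation. Extracts supply a useful size marker but cannot reliably rank constructs for cells.

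Four controls refine the interpretation. First, tagging the product of a downstream, out-of-frame AUG reveals leaky scanning, which appears as more of that product and less microprotein at comparable mRNA levels. The constructs must share their 3′ sequences, since a downstream extension can itself alter expression. Second, continued expression from the AUG-free leader shows that reinitiation is unnecessary, whatever happens on the natural message. Third, an unrelated AUG-free leader matched for length and GC content tests whether length alone suffices, and successive 5′ deletions show which native regions contribute. Finally, mutation of the microprotein's start codon should abolish the band.

Many small ORFs need no such help. The effect rests on limited evidence, with no established mechanism or typical magnitude, so the three-way comparison must be made for the gene at hand.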